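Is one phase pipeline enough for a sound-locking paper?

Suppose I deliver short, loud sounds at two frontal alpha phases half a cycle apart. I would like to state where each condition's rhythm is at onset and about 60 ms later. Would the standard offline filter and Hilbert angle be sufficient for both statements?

You need two. Standard zero-phase filtering shows accurately targeted conditions opposite at onset but almost together 60 ms later. Causal estimation keeps them almost opposite, although that doesn't prove it right.

Calculate both at each time. For the causal version, Fourier transform a raw segment ending then, drop negative frequencies, double positive ones, multiply by a causal filter's complex response (passband 0.75 to 1.25 times the subject's alpha), invert, and take the last angle.

State your targeting accuracy from onset alone, and list both later estimates under their methods' names.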